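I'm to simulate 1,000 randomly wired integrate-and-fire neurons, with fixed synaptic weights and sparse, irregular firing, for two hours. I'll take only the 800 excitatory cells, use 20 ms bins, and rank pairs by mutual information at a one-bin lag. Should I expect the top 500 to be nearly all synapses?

Wiring that drifts during a long run isn't a concern, since the weights are fixed. But my ranking responds to more than the thing I want, and such rankings promote cases for irrelevant reasons. Yeast mutants scored by growth before division have this trouble: slow growers gain little volume, so they seem to commit early even with normal timing.

For me the extra ingredient is anticorrelation, because predicting silence is informative too. Using only excitatory cells doesn't remove it. Many of my 500 could be negative pairs, mostly unconnected, which I'd be calling synapses.

I'll split the top scores by the sign of their lagged correlation, record the negative fraction, and rebuild the list from positive pairs alone. If we later introduce precise timing and varied delays, true synapses could read negative. I'd then scan lags in 1 ms bins first, sign at each cross-correlation peak, and test that unproven combination against the wiring.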